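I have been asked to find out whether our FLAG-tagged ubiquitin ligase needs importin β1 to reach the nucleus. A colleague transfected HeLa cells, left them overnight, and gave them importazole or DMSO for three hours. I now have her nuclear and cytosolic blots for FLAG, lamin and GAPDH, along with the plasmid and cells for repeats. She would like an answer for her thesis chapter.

Each band reflects both how much ligase the cells contain and where it sits. Importazole can lower the abundance of transiently expressed proteins within three hours, so nuclear fading alone won't convince me. Nor should I demand cytosolic accumulation, since that band may weaken even with import blocked.

What I need most is a measure of the general decline. I'll repeat the experiment at least three times alongside a non-nuclear FLAG protein on the same promoter, giving both constructs drug and DMSO. The control's cytosolic loss will estimate that decline, and its nuclear signal will mark background.

With N as nuclear FLAG over lamin and C as cytosolic FLAG over GAPDH, I'll calculate R = (N_drug/N_DMSO)/(C_drug/C_DMSO). I can claim dependence if R stays below one, the fractions are clean, the ligase is above background, and the control shows no similar nuclear loss.

Not every lab sees this decline, and my control might turn over differently from the ligase. I'll therefore blot whole lysates of both, with and without drug.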